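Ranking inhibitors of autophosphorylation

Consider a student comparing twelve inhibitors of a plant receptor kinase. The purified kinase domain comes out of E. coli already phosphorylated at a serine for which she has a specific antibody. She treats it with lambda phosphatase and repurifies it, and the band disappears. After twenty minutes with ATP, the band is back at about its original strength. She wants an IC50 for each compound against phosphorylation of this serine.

The return of the band with ATP is the deciding observation. It shows that the folded enzyme can phosphorylate this serine, so the dephosphorylated preparation is suitable as it stands.

Special preparations are needed when a site is modified only during folding. Ser97 of DYRK1A, for example, does not recover after stripping, and is assayed using an activation-loop mimic, Y319E or Y319D, expressed at about 6 °C. The student's kinase has no such restriction, and mutating it or expressing it in the cold would add work without benefit.

She should proceed conventionally. A short time course will identify an interval over which the signal rises linearly. She then preincubates the stripped enzyme with a dilution series of each inhibitor, holding DMSO constant, adds a fixed concentration of ATP, and stops the reactions within that interval. Each blot needs vehicle and no-ATP controls and a measurement of total kinase. Relative activity is (inhibitor signal − no-ATP signal)/(vehicle signal − no-ATP signal). A four-parameter logistic fit gives each IC50, which she reports together with the ATP concentration.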